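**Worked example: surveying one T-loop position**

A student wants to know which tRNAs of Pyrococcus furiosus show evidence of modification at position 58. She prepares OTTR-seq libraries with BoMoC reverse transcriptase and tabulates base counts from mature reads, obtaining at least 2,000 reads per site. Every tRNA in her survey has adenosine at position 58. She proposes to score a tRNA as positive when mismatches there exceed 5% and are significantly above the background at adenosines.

A hasty list of everything above 5% would wrongly include unmodified G and C positions if it covered whole tRNAs. Those bases have higher background in these libraries, and their noisier sites pass significance tests at high coverage. They need a 10% cutoff. This survey, however, scores only adenosines, for which 5% is already the appropriate starting value. The student should proceed as proposed. Raising her cutoff would needlessly demote real, weaker signals.

For each tRNA, she divides the non-reference count k at position 58 by the coverage n. She takes the background t as the 75th percentile of rates across all adenosines in the mature tRNAs. She then computes p = BetaCDF(t; k + 1, n − k + 1) and applies the Benjamini–Hochberg correction. Sites above 5% with adjusted p < 0.05 are positive, while significant sites with lower rates remain tentative.

A positive result is consistent with the m¹A known at this position, although a mismatch rate alone does not establish the chemistry.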